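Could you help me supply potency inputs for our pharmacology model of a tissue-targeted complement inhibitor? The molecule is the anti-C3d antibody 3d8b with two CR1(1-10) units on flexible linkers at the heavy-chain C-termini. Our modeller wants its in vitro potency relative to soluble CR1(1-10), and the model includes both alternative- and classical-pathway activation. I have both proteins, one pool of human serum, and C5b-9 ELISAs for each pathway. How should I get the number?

Plan on two numbers. Mole for mole, these fusions beat soluble CR1(1-10) roughly 6- to 12-fold in human-serum alternative-pathway assays, far beyond the doubling that two units suggest. Classical inhibition is potent but lacks that large gain.

Run both proteins in each ELISA under matched serum conditions, in moles of intact protein. Calculate monomer IC50 divided by fusion IC50 for each pathway, and compare. These serum ratios aren't multipliers for tissue effects or dosing. If they differ, try first giving the model one in vitro input per pathway, each from its own ratio.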